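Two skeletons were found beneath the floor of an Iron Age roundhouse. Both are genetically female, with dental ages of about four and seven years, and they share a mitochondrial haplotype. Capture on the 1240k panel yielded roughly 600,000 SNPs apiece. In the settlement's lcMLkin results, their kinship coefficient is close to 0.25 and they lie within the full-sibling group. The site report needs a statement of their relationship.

Begin with transmission at one autosomal position. Each parent passes on one of two copies at random. Two children of the same unrelated parents therefore receive the same maternal copy with probability 1/2 and, independently, the same paternal copy with probability 1/2.

Let k0, k1 and k2 be the fractions of the genome with zero, one and two copies identical by descent. For siblings, the expected k0 is 1/2 × 1/2 = 1/4. By the same reasoning k2 is 1/4, which leaves k1 = 1/2. A parent and child share one copy at every position, giving k0 = 0 and k1 = 1.

The kinship coefficient is k1/4 + k2/2. Substitution gives 1/8 + 1/8 = 1/4 for siblings and also 1/4 for parent and child. Kinship thus establishes the first degree, and k0 is ordinarily used to choose the type.

However, k0 is estimated from imperfect reads, and lcMLkin can return a value high enough to place a parent and child among siblings, even above 500,000 SNPs. Whenever both relationships are biologically possible, as for two adult women with matching mitochondria, the label needs confirmation from shared segments and mismatch rates along the chromosomes.

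Now apply the ages. A parent must have reached puberty, and these girls died at about four and seven. Neither could have borne the other, so the parent–offspring alternative is excluded in both directions, whatever the error in k0. Imputation and chromosome profiles are not needed to exclude it again.

The ordinary reading therefore stands. The kinship coefficient indicates first-degree relatives, well short of the 0.5 expected for identical twins. The cluster indicates siblings, and the mitochondrial match fits a common mother. Report the girls as full sisters, place them in one generation, and confirm as usual that the tree fits their sharing with the other burials.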